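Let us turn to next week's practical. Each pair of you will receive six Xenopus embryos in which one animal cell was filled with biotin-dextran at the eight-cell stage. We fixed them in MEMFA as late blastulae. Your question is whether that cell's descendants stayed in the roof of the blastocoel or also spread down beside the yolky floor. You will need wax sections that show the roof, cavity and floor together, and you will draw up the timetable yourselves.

The most important entry on that timetable is a night in xylene. I mean twelve to sixteen hours. Those of you who have taken histology will object that xylene makes tissue brittle, and that half an hour should do for something the size of a pinhead. Yet yolky early embryos are reported to cut better after the long soak. Why? It may be that alcohol leaves dense yolk slowly and then blocks the wax, though that has not been tested.

So, after twenty-four hours in seventy percent ethanol, give them an hour in absolute ethanol and an hour in absolute isopropanol. Put them into pure xylene at room temperature, and go home. In the morning, allow one hour in paraffin at sixty-five degrees Celsius, embed, and cut at eight to ten micrometres. You will still be able to detect your label.

This is bench experience with no measured optimum, so try a spare first and inspect its roof and floor. And if the yolk crumbles? Ask whether dehydration, clearing or infiltration was unfinished before you take away any xylene time.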